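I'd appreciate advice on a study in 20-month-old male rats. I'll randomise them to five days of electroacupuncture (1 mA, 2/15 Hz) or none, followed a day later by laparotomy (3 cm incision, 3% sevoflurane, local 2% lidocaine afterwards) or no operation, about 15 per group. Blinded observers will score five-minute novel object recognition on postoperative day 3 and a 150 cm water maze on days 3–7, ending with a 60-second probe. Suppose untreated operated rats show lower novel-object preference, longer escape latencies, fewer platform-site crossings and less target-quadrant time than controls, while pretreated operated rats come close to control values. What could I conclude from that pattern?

The obvious reading is that laparotomy under sevoflurane impairs memory in aged rats and that electroacupuncture pretreatment largely prevents this.

That could be undone if the operated rats were simply too sore or weak to perform, and pretreatment merely improved their physical recovery. The lidocaine will have worn off long before day 3, and slower swimming could lengthen escape latencies and reduce platform crossings. However, slowness alone would not readily shift the proportion of time spent in the target quadrant, measured a week after surgery. Novel-object preference is also a ratio, obtained in a task requiring little effort. Both measures point the same way, and swim speed and total exploration time from your recordings can document this.

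The memory interpretation therefore holds. Provided the direct comparison between operated groups supports it, you could conclude that pretreatment reduces early postoperative deficits in recognition and spatial memory in aged male rats. With untreated controls, that benefit belongs to the whole procedure, including handling and needling, and the unoperated pretreated group will show whether it also improves normal performance.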